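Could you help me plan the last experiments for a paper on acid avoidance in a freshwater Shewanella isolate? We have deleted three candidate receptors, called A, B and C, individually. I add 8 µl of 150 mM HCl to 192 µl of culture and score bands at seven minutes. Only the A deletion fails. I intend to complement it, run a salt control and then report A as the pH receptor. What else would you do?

Hold off on naming A. Your addition may acidify the entire chamber, and the A mutant could lack a band yet flee a gradient normally. Complementation, salt or extra buffer would not reveal this. Steps 2, 3 and 5 matter most.

1. Your mixed dose is 150 × 8 / 200 = 6 mM. Titrate fresh and spent medium to find the resulting pH.

2. Make a sustained local gradient. Deliver 25–100 mM HCl from a microinjection needle at about 0.4 picoliters per minute into 270 µl. Verify unchanged bulk pH, and adjust pressure so flow does not displace cells.

3. Record at 30 frames per second, from five seconds before insertion until 10–30 seconds afterward. Expect wild type to clear in roughly ten seconds. A motile, nonchemotactic strain should remain evenly spread.

4. Subtract background, project 0.2-second blocks and count elongated tracks. Plot 100 × count / mean preinsertion count. With at least three movies per strain, test the strain-by-time interaction by repeated-measures ANOVA.

5. Film all singles, all doubles and the triple deletion. B and C might each suffice alone. Faster escape without A would suggest that it modulates the response.

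6. Load acid together with a known attractant absent from your medium. Cells that sense acid should collect outside a clear zone, while specifically acid-blind cells should reach the tip.

7. Dilute the acid to compare thresholds at a fixed clearance radius, say 60 µm, remembering that cells encounter less than the needle concentration. Confirm with other acids and concentrated buffers above and below the medium's pH. Attraction to base may need different receptors.

For now, write that A is required for banding after bulk acid addition, with gradient sensing unresolved. Evidence for misleading bands comes from one species, and acidification is the likely but unproven explanation, so your movies may yet support A. Even abolished escape would not prove direct proton detection.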